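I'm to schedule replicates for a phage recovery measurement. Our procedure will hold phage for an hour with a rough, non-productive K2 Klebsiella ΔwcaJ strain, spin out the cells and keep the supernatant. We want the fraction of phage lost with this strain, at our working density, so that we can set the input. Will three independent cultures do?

A knockout tempts me to assume that nothing is left, though remnants can have large effects. Some rough capsule mutants keep large polysaccharide and soak up most phage within an hour, probably on that material. Reports conflict, so anyone assigning a receptor should check their strain.

But to mislead me, that binding would have to be attributed to something else, and I'm attributing it to nothing. Phage caught on leftover capsule is just as lost as phage caught anywhere else, and belongs in my number.

I'll use three cultures on separate days, each with a cell-free tube, titre at 60 minutes, and set the input from the mean recovery and its spread.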